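Measuring the gene hutA is meant to reveal whether Vibrio bacteria are short of iron. In mutants lacking efflux pumps, however, an envelope stress pathway switches it on, even in rich medium. Other iron-responsive genes stay level, so the apparent starvation comes from a second input to the reporter.

Counting dormant malaria parasites in liver cells is meant to reveal drug killing. At doses that harm the liver cells, counts can climb back, possibly because removing damaged parasites takes a healthy host. In each case, the intervention has its own route to the readout.

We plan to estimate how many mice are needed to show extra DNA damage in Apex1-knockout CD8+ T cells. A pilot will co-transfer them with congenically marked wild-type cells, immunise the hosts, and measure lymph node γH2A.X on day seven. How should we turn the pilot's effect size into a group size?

That calculation rests on an indirect measure which the deletion may itself disturb, and replication cannot remove a bias shared by every animal. γH2A.X has a second input, as hutA does, namely DNA replication. Like parasite clearance, it also needs processing, since an abasic site isn't a break until something cuts it. Apex1 loss probably weakens both, so we could size the study around a backwards effect.

Normal proliferating CD4+ cells are strongly positive, and knockouts can be dimmer despite more abasic sites and apoptosis. Other laboratories report mixed results, and for CD8+ cells this is only a suspicion. Before fixing numbers:

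1. Treat γH2A.X as replication and repair signalling, provisionally predicting wild type above knockout.
2. Check the within-host ratio, overall and at matched division number and DNA content.
3. Add a harvest on days four to five for annexin V staining and an aldehyde-reactive probe assay of sorted cells.
4. Calculate group size from the paired differences in abasic sites.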